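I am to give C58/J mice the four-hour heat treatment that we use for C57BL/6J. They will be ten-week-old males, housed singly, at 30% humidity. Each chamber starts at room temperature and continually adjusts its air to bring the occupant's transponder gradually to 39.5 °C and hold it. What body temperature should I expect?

I am carrying a procedure over to different animals, and inherited numbers assume that newcomers respond like the originals. A vector dose that looks modest for widespread gene delivery, for instance, gives newborn mice dozens of vascular lesions when only a few are wanted.

Here the dangerous inheritance would be a fixed air temperature. C57BL/6J mice hold 39.5 °C in air at 38.5 °C, where C58/J mice exceed 40 °C, since they need only 33.5 °C.

But our controller takes its instructions from the mouse. The strain difference may well appear, as cooler air in the chamber log, without changing the body temperature at which the controller settles. I expect about 39.5 °C and will run the usual programme.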